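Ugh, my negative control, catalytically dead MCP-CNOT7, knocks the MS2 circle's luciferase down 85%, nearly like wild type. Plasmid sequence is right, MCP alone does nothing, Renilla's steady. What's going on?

Your result is probably real, because catalytically dead CNOT7 isn't inert. Tethered CNOT7 strongly represses circles even though they have no poly(A) tail, and the inactive D40A mutant still represses, so it can't serve as a negative control. It still binds CNOT1 and may work by recruiting the rest of CCR4-NOT, though the mechanism on circles is unsettled.

These are the explanations I'd consider, in order.

1. The fusion recruits translational repression or decay machinery, perhaps through CCR4-NOT and partners such as DDX6. Falling luciferase with a level circle suggests translational repression, although transfected RNA trapped in endosomes can mask decay. Add a mutation that disrupts CNOT1 binding, such as M141R, to the dead construct, and confirm expression and loss of binding by co-IP. Restored signal would support this explanation and give you a better negative control.

2. Much of your light comes from linear RNA. Backsplicing plasmids make polyadenylated byproducts, and dead CNOT7 can still bring active CNOT6 or CNOT6L to those. You'd see linear RNA fall while the circle persists. Repeat with purified, RNase R-treated circle, or if you already transfect RNA, check its purity.

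3. A bulky fusion is obstructing the IRES, which MCP alone could be too small to do. Try a similarly sized inert fusion such as MCP-GFP. If that represses too, move the hairpins further from the IRES, remembering that on a circle the region after the stop codon leads straight back into it.

The quickest test is one transfection comparing MCP-GFP, wild type and dead CNOT7 on reporters with and without hairpins. Read luciferase and RNA from parallel wells, ideally by northern blot with and without RNase R, since junction qPCR also detects concatemers. Repression without hairpins would indicate an overexpression effect, so lower the effector dose. Include a tenfold lower dose anyway, as saturation could hide a difference between the two proteins.

For now, use MCP-GFP and the hairpin-free circle as your negatives. Keep dead CNOT7 in the figure, because it shows that the repression doesn't need the tethered enzyme's catalytic activity.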